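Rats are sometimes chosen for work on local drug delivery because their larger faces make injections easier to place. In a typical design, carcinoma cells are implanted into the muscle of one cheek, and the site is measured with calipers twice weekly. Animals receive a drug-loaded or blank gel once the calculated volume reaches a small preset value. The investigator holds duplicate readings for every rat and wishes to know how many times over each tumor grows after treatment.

Obtain the starting volume by imaging before assigning any animal. Calipers placed over a small intramuscular tumor also enclose healthy tissue. In mice, a nearly tumor-free cheek can read about 100 mm³, and a duplicate reading simply repeats the error. Such baselines admit animals without tumors and make subsequent growth look far smaller than it is.

Because tumor and muscle look alike on plain CT, use the opposite cheek as the reference. Align the head on bones and teeth, register it to its mirror image, subtract the healthy side, and total the excess tissue, allowing for voxels resized by registration. Enroll animals above the detection floor and randomize in blocks of imaged size. Form ratios only from imaged volumes well above rescan error, remembering that injected gel also adds bulk.

Where no scanner is available, randomize on a predetermined day and compare later absolute volumes, omitting fold-change. This alternative rests on reasoning alone.

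The supporting evidence is limited and comes from mice. Establish the floors for rats by measuring tumor-free cheeks blind with both techniques.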